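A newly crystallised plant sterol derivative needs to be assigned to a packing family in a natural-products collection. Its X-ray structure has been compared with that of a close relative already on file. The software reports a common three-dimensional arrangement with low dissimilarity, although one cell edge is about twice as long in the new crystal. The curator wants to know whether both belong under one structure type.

The likely explanations include different cell settings and a match involving only alternate molecules, which XPac still labels 3-D. Bring the cells into the same setting, then examine the XPac construct for gaps. Cross-check in Mercury with molecular differences enabled and 20 to 30 molecules spanning more than a double layer. Avoid relying on the default 15, because elongated sterols can form matching double layers that stack differently. File the crystals as isostructural only when neither test leaves any molecule unmatched. For a partial match, catalogue the shared subset or layer.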